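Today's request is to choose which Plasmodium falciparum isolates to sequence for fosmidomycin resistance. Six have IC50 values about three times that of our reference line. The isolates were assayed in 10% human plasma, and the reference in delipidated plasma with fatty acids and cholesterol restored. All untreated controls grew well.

The media alone could explain this gap. Even 10% plasma supplies salvageable lipid, probably geranylgeraniol, that protects parasites once isoprenoid synthesis is blocked, so delipidation lowers the IC50 roughly threefold. Untreated controls cannot reveal that. The estimate is too thinly supported to use as a correction factor. I will rerun everything together in one plasma lot, calculate IC50(isolate)/IC50(reference), and sequence isolates that remain reproducibly high. Moving everything into delipidated plasma or lipid-rich albumin would also match conditions, but neither would eliminate salvage.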